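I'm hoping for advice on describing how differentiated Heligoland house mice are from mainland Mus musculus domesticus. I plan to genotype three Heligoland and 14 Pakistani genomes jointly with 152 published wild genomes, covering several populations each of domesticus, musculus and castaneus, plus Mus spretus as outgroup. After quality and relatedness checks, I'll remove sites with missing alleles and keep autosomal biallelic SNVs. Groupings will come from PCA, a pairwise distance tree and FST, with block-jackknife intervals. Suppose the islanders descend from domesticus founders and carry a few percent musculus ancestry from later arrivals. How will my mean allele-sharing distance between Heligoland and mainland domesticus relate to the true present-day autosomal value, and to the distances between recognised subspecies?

I'll start with what an allele-sharing distance responds to, which is the genotype differences between two mice at the retained sites, however those alleles arrived. Could gene flow make it misleading? Musculus segments would push the islanders slightly away from domesticus and towards musculus, but those segments really are in their genomes. They would complicate an estimate of founding time, yet they belong in a present-day distance. Roughly, 3% musculus ancestry adds 3% of the gap between the within-domesticus and domesticus–musculus distances. It would take ancestry in the tens of percent to blur their grouping.

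Next I wonder what I would see with no musculus contribution at all. The distance would still resemble that between mainland domesticus populations, because the founders sampled their variation. Island drift and inbreeding could raise it somewhat, and could produce a high FST or a separate principal component. Those signals alone would therefore show neither introgression nor subspecies-level divergence.

Finally, I consider the filters. Requiring complete calls favours well-mapped regions and may drop some divergent sequence, but at reasonable coverage this should be a modest effect, largely shared across comparisons. Keeping only SNVs makes the distance a value per variable site in this panel, with spretus contributing to the denominator. That sets its scale without upsetting comparisons on the same sites, although it should not be quoted as divergence per base.

I therefore expect your mean distance to be a good estimate of the true present-day autosomal allele-sharing distance at those SNVs, including the musculus contribution. It should lie near or somewhat above distances among mainland domesticus populations, and well below those between recognised subspecies. I would report it with its jackknife interval beside both benchmarks, describing the islanders as a differentiated domesticus population with minor musculus ancestry.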